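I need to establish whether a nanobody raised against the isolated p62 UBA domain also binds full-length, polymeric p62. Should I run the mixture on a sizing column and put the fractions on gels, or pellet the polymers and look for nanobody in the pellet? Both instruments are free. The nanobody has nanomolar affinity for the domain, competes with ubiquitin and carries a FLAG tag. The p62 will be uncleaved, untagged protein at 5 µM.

**Best answer:** You needn't worry about a fusion partner masking the epitope, since your p62 has none. What separates the methods is that pelleting detects binding only if the bound protein remains large.

Any assay that uses an assembly to carry a ligand fails if the ligand takes the assembly apart, and a binding site remote from the assembly interface doesn't exclude that. The more complete the disruption, the less binding you appear to have. Here, nanobody bound to small p62 species would stay in the supernatant with the free nanobody. You could decide that the epitope is buried in the polymer, and discard a good binder.

This is a real possibility with p62. One nanomolar, ubiquitin-competitive UBA nanobody disrupts its oligomers despite an intact PB1 domain, moving it from the void to about where an oligomerization-defective mutant elutes. The reason is unknown, and it needn't hold for every UBA binder.

Use the column, which can show binding in either case. Run p62 alone, p62 K7A/D69A alone and nanobody alone, then titrate the nanobody up to an excess over subunits, say 10 µM. Collect continuously from the void through the free-nanobody peak. Nanobody in the void with p62 would indicate binding to intact polymers. Nanobody with full-length p62 around or just ahead of the mutant would indicate binding with disassembly, and you should confirm that by counting large particles in negative stain.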